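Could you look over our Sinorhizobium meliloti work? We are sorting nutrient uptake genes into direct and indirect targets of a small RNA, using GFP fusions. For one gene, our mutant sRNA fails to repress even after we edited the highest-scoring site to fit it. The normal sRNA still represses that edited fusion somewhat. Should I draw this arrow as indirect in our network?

Leave it unresolved for now. Those same sRNA bases may also contact a second site, which would still fit the normal sRNA and mismatch your mutant.

Mask your best hit and rescan the leader and early coding sequence with the segment surrounding the mutation, accepting wobbles and modest scores. If another match emerges, edit it alone and alongside the first. Test all fusions with both sRNAs, normalizing each to its own vector control. Reversed specificity only in the double supports direct pairing at both sites. If nothing rescues, consider misfolding, misprediction or indirect control.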